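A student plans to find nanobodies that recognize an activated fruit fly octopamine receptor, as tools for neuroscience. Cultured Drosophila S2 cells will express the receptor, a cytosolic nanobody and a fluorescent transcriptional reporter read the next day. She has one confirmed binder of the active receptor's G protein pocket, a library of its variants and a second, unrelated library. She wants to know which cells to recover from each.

**1. Why is it unsafe to recover only dim cells?**

A pocket binder can increase reporter output. In yeast, active-state nanobodies raise the agonist response of a mutant angiotensin receptor from around twofold to more than tenfold, with resting signal unaffected, conceivably by improving delivery to the surface. Another, against the adenosine A2A receptor, blocks signaling. These effects are established in yeast, so she needs to find the direction in fly cells herself.

**2. How should she choose a gate for the variants?**

She should express the confirmed binder and an irrelevant nanobody in parallel S2 cultures, under screening conditions. She then compares fluorescence, corrected for cell number, without octopamine and at intermediate and maximal doses. An increase calls for a bright gate and a decrease for a dim one. With no difference, she should confirm that the binder is expressed and the cells respond, then save both extremes.

**3. Does that gate carry over to the unrelated library?**

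No. The comparison reveals one binder's direction, and neither its cause nor the behavior of other families. She should recover bright and dim cells as separate pools and retest clones from each.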